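A cardiac physiologist naturally assumes that light collected over the right ventricle comes from that ventricle. In mice, however, the wall is so thin that voltage dye in the underlying septum probably contributes, adding a slow rise that mimics delayed conduction.

A virologist may equally assume that RNA in a vesicle preparation comes from vesicles, although virus particles are collected alongside them and contribute their own. One problem is optical and the other preparative, but both give a single source credit for two.

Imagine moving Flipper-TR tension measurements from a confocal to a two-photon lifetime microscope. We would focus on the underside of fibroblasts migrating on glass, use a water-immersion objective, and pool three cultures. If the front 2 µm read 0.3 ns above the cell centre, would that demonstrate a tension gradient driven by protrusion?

Here the second source is the upper membrane, which approaches the lower one at the cell's margin and, on glass, reads about 0.25 ns higher. Probably as a result, confocal images show a high-lifetime rim 1–2 µm wide even at retracting or actin-arrested edges. Two-photon sectioning is unlikely to separate the layers, so the difference might owe little to protrusion.

Unlike viral RNA, this contribution cannot be destroyed. As in the heart, the signal's shape must guide us. Plot lifetime inward from both ends of the cell, checking whether they share a narrow rim. Leave out the first 2–3 µm and fit to about 10 µm. Credit protrusion only with a roughly linear decline that persists at the front and is absent at the rear.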